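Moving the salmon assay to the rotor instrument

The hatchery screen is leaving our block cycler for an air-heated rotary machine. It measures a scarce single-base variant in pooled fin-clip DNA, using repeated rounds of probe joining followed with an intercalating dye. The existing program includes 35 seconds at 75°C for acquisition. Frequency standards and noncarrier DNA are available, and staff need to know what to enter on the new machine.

1. Find the shortest acquisition hold that gives dependable readings on the rotor, trying 15 seconds if permitted. Copying the old program may import unnecessary background. The ligase seems to join briefly paired probes even 5–10°C above their predicted melting points, and an extra ten seconds can cost roughly threefold in sensitivity.
2. Confirm that each strand has one probe melting at 65–67°C beside one at 69–70°C. Four long probes probably give false joining more opportunity.
3. Record a fresh melt curve, since instruments differ thermally. Acquire at the hottest temperature that preserves the product duplex, and test a degree either side.
4. At every candidate setting, run standards plus about 25 noncarrier samples. Efficiency can look unchanged while background rises.
5. Regress the standards' threshold cycles on log10(frequency), obtaining intercept a and slope b. With noncarrier mean m and standard deviation s, the detection limit is 10^((m − 3s − a)/b). Substitute 10s for quantification.
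6. Save the program with the smallest limits. Experience across assays is sparse, so let these local measurements decide.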